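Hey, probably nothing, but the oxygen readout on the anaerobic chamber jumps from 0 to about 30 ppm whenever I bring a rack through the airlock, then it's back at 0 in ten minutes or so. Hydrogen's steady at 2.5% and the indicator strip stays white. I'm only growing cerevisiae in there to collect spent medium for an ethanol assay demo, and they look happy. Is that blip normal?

Yes, that's normal. The airlock never removes quite all the air, and racks and plasticware carry a little more in with them. The palladium catalyst then combines that oxygen with hydrogen to make water, so a rise to 30 ppm that clears in about ten minutes shows it's doing its job. Your steady 2.5% hydrogen and white strip fit with that.

It won't matter for your demo either. Cerevisiae makes plenty of ethanol in glucose-rich medium even in air, so a brief trace of oxygen won't noticeably change the result. Carry on as you are, and just regenerate the catalyst on the usual schedule, or sooner if recovery starts taking much longer or the reading stops returning to zero.

When you collect the spent medium, spin out or filter off the cells and keep it cold in tightly capped tubes so the ethanol doesn't evaporate. A finished culture on 2% glucose should contain roughly 8 to 10 g/L ethanol, which is well above the range of most enzymatic kits, so try a few dilutions before the demo, starting around 1 in 100.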